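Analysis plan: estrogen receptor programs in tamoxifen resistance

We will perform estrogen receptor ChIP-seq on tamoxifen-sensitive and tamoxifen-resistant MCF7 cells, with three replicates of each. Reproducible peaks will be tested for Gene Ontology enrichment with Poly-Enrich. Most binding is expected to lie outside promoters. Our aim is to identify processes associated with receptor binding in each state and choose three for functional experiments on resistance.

Our choice of processes depends on how peaks reach genes. We will retain distal peaks that lack an enhancer-gene link, because maps give a significant advantage over nearest-gene assignment only when such peaks default to the nearest gene. Excluding them would lower sensitivity in both states.

Both peak sets will be handled as follows.

1. We will use one map of DNase and FANTOM5 enhancers pooled across cell types, with ChIA-PET, FANTOM5 and DNase-correlation links.
2. Enhancers will keep their native widths, since under this scheme extension to 1 kb is far more often harmful than useful.
3. Peaks beyond 5 kb from a transcription start site will go to their linked genes.
4. Unlinked distal peaks and promoter peaks will go to the gene with the nearest start site.

Gaps in link catalogs are the likely source of the benefit, though a larger peak count could also account for it. Genes reached by default will therefore remain unconfirmed candidates. We will select the three processes by comparing enrichment results from these complete assignments.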